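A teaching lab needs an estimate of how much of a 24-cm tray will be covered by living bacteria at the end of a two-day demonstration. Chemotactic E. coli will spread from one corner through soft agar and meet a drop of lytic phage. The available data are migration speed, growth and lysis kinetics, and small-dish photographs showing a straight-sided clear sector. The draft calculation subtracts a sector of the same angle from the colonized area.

Migrating bacteria follow a gradient that they create by consuming attractant, so killing them also changes where their neighbors go.

A fixed angle θ gives cleared area θr²/2 at distance r, with θ in radians. But attractant a stays high where cells die. The drift, χ∇ln[(1+a/a₋)/(1+a/a₊)], with responsiveness χ and sensing limits a₋ and a₊, therefore gains an inward component on each flank. Given room, the flanks can rejoin around a narrow moving infection. A trail of width w then adds only about wΔr of clearing, so the draft underestimates coverage.

A reaction-diffusion-advection calculation must preserve this steering by keeping attractant separate from nutrient R. It also needs realistic lysis timing. A chain of L equal exponential stages has squared coefficient of variation 1/L, hence L ≈ 1/CV². Merging the resources or using one stage can hide closure.

Because starvation limits later clearing, use lysis rate ηf and burst size 1+βf, where f = R/(R+K) and K is the growth half-saturation constant. Fit χ and diffusion to migration speed, sum the occupied area, and verify it on one oil-covered tray over 48 hours.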